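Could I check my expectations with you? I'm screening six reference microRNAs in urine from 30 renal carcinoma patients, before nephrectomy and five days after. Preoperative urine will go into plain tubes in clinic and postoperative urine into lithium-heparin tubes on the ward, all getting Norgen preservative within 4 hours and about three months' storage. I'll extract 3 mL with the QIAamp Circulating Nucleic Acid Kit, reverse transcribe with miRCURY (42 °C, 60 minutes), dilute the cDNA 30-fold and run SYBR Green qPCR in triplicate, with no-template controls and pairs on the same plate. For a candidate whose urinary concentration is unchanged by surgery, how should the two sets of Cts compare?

Equal concentrations give us equal Cts only if extraction and reverse transcription work equally well in both sets, so let's look at what differs. Postoperative urine may contain more blood, protein or drugs, which could alter recovery. The column should remove most ordinary urinary inhibitors, so we would expect modest, variable effects from those.

The tubes are a bigger problem, because only the postoperative samples meet heparin. It is a highly charged polyanion that can accompany nucleic acids through silica purification, and it inhibits both reverse transcriptase and DNA polymerase. We cannot count on the preservative or storage to remove it.

Is there enough to matter? A filled tube gives roughly 15 to 20 IU/mL, so our 3 mL brings about 50 IU into the extraction. Even 1% carryover would put roughly hundredths of a unit into a small reverse transcription reaction, which is in the range where inhibition occurs. The 30-fold dilution helps the PCR, but it comes after reverse transcription and cannot restore cDNA that was never made. Our no-template controls will stay clean, the triplicates may agree closely, and sharing a plate will not correct the bias.

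We should therefore expect later postoperative Cts for an unchanged candidate, possibly by several cycles, with scarce targets dropping out. The exact size needs measuring. A good reference could appear to fall after surgery, and if all six shift together, a stability ranking could miss the problem.

We should collect both time points in identical plain tubes with the same preservative. For samples already in heparin, we can treat the RNA with heparinase I before reverse transcription, treating the preoperative partners identically, and confirm recovery with a synthetic RNA spike-in added at that reaction. Splitting a few urines between the two tube types would measure the artefact directly. Once it is removed, the paired Cts should be similar.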